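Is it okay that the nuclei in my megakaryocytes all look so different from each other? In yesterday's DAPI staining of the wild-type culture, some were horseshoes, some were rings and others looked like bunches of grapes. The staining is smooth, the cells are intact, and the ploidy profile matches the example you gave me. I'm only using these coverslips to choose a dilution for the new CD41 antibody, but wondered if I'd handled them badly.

Yes, that's normal. Megakaryocytes replicate their DNA without completing division, producing a single lobulated nucleus that can look like a horseshoe, a ring or grapes depending on its lobes and orientation. With smooth DAPI staining, intact cells and the expected ploidy, nothing suggests bad handling.

Go ahead with the CD41 titration:

- Try twofold dilutions around the supplier's recommendation, imaging them all at the same settings.
- Include a control without primary antibody, or an unstained one if the antibody is directly conjugated.
- Compare megakaryocytes of similar size, since CD41 brightness varies with maturity.

Choose the most dilute antibody that gives a crisp membrane signal while leaving most of the small neighbouring cells dark.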